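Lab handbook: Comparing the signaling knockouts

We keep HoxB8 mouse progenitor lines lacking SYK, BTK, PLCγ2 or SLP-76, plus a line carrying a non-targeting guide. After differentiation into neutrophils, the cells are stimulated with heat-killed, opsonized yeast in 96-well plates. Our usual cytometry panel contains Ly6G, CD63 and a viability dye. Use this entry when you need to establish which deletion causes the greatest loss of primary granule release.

Most people would start by comparing each knockout's stimulated CD63 with the control line's resting and stimulated values. That can put the lines in the wrong order. CD63 has other routes to the surface, so some signaling defects spare about half the signal even when myeloperoxidase (MPO) release is gone, while others do not. Knockouts can also start with less surface CD63, which then masquerades as inhibition.

1. Try the yeast dose on control cells first. MPO may climb only twofold, so the scatter determines how many replicates you need.
2. Plate every line both with and without yeast, at equal cell numbers and for equal times. This gives each genotype its own zero.
3. Chill and spin the plate, then freeze the supernatants at −80°C with protease inhibitors. They hold the cargo that decides the ranking.
4. Run the MPO ELISA, trying 1:30 to 1:50 first, because readings must fall on the standard curve.
5. Stain the pellets with our panel without permeabilizing, so that only surface CD63 is seen. Record intensity and percent positive. Reject conditions with poor viability, since dying cells spill MPO.
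6. Within each run, find each line's increase by subtracting its no-yeast value from its yeast value. Compute inhibition as 100 × (1 − knockout increase / control increase). Keep MPO and CD63 separate, as they may diverge.
7. Rank by MPO inhibition averaged over three or more independent runs, with CD63 shown next to it. Call lines tied if noise could explain the gap.
8. Record resting CD63 relative to control and each line's fold rise, because low staining with a normal fold rise may reflect altered resting traffic. If baselines differ, stain permeabilized cells to look for reduced total CD63.
9. Check yeast uptake, since poor engulfment could explain poor release.
10. If the readouts disagree, trust cargo and preferably confirm with elastase. Never convert CD63 to release with a fixed factor, because evidence on the gap's size is sparse.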